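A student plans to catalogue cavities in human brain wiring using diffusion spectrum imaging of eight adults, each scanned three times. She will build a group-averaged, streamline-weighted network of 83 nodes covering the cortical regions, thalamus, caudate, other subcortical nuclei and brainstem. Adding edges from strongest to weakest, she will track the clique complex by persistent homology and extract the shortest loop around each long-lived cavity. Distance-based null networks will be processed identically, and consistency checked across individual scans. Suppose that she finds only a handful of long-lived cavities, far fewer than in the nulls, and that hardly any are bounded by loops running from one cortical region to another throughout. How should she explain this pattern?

Picture what happens to one cortical loop as your threshold falls. Its last edge arrives, and a cavity is born. Meanwhile, its regions are acquiring edges to the thalamus, caudate and putamen. Once any one of those nodes connects to every region on the loop, each loop edge becomes the base of a filled triangle and the cavity dies. If those spokes arrived first, it is never born. The cortical wiring remains intact, but your measurement no longer sees a hole.

This is likely to matter here. A short loop needs only four to six spokes, and these nuclei connect widely and often strongly. Several interconnected nodes can also share the filling. The distance-based nulls lack comparably dominant hubs, so identical processing does not cancel the effect. Consistency across scans cannot exclude it either, because everyone has these hubs.

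Tractography could also miss the long or crossing fibres needed to close cortical loops. That may remove some, but missing edges can open cavities too, so it explains this particular pattern less well.

The likeliest explanation is that subcortical hubs fill in cortical loops, so you should not conclude that the cortex lacks them. Remove the subcortical and brainstem nodes from both the data and the nulls, then rerun, comparing at matched edge-weight thresholds as well as densities. I would expect more long-lived, purely cortical cavities. Restore the nodes one at a time to identify which fill them, and report both versions.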